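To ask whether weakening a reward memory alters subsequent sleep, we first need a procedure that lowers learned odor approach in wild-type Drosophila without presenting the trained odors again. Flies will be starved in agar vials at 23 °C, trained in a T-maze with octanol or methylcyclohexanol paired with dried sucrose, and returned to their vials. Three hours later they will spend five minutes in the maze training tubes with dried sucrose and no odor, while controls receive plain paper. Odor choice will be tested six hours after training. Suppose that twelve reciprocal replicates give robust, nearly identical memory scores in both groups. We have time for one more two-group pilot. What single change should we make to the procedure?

Both groups remember well, so training, starvation and testing are working. Twelve reciprocal replicates with nearly identical scores make a large hidden effect unlikely. The question is why sugar without odor gave the flies no reason to revise what they had learned.

Five minutes might be too brief, but hungry flies find dried sucrose quickly, and the same presentation was sufficient for training. Much longer feeding would probably lower approach through satiety, which suppresses memory expression and alters sleep directly. That would be a useless success for this project.

The memory might already be too consolidated at three hours. However, sugar memory starts consolidating early, and nothing here identifies a better interval. Moving the exposure close to training would also mix interference with acquisition into the result. Testing later seems no more promising, since three hours should allow a change to appear, and further starvation adds stress.

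That leaves the place where the sugar is delivered. The flies have met dried sucrose only in the training tubes, and they now meet it there again after the same handling. Those cues may predict the reward, making the second encounter an expected event that preserves the memory. One could argue that sugar in the same context should make the odor seem redundant, but that is the arrangement that just failed. Sugar encountered away from the apparatus should be more surprising, and could signal that the reward is available independently of the whole training situation, without increasing feeding time.

I would move the exposure out of the maze, giving five minutes on dried sucrose paper in ordinary vials, with controls transferred to matching vials containing plain paper. Exposure stays at three hours and testing at six. My one check would be that spare flies from both groups accept sucrose equally at test time. This is my best single change, though I put its chance of working only somewhat above even.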